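Can a substance become scarcer where it is being made? A metabolite that reproduces a drug's action may decline within treated cells, possibly because it is secreted. An analyst who pursues only the cellular increases will then discard the very compound being sought.

Conversely, abundance can accompany reduced production. Regulatory T cells restrain other T cells, yet can leave more of them in a lymph node, probably by delaying their departure. In each case, the contents of a compartment reflect two flows and cannot specify either alone.

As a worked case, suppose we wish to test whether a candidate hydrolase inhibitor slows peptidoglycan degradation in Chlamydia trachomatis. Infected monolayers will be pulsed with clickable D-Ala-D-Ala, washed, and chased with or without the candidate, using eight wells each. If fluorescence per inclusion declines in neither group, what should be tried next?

The compartment is now the wall, and degradation corresponds to secretion or emigration. Should label still be entering, a degrading wall would resemble a protected one, and a useful compound might be rejected. The earlier cases call for sampling where material goes, but this one calls for cutting off its supply.

Chlamydia replenishes its wall from retained probe, even when unlabelled D-Ala-D-Ala is in excess. Repeat both chases with 125 µM MP265, a reversible MreB inhibitor, after verifying that it blocks labelling. Sample at 0, 5, 15, 30, 45 and 60 minutes. With MP265 alone, most signal disappears within 30 minutes, giving a decline against which protection can be measured. Finally, wash out the drugs from spare wells at one hour, and test for relabelling over another hour without probe.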